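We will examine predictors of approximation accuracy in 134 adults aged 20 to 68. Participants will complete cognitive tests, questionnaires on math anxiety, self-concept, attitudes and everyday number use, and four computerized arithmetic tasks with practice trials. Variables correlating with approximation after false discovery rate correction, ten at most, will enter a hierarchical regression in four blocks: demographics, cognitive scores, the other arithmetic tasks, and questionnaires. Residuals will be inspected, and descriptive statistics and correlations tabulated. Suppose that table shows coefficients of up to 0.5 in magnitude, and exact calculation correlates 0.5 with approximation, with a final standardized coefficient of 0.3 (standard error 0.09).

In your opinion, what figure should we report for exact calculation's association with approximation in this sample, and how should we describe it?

The two figures answer different questions. The correlation compares participants who differ in exact calculation and in everything that accompanies it, including age and general ability. The regression coefficient compares participants who are alike on the other included predictors, so a fall from 0.5 to 0.3 is unsurprising.

Screening and fitting in the same sample could inflate an estimate, but this matters mainly near the selection threshold. With 134 adults, that threshold is roughly 0.2, so a correlation of 0.5 would survive in almost any comparable sample. Overlap among predictors could destabilize the coefficient, but the standard error of 0.09 already reflects this and shows adequate precision.

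Measurement errors need not cancel, since both tasks share a computerized format and a participant's attentiveness. Practice trials and adjustment for other arithmetic tasks should limit this, and it bears on why the scores are associated more than on how strongly.

The association should be reported as r = 0.50 (95% confidence interval roughly 0.36 to 0.62), a moderately strong positive correlation. Alongside it belongs the adjusted β = 0.30 (roughly 0.12 to 0.48), meaning 0.3 standard deviations better approximation per standard deviation of exact calculation, holding the listed covariates constant. Neither figure establishes causation.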